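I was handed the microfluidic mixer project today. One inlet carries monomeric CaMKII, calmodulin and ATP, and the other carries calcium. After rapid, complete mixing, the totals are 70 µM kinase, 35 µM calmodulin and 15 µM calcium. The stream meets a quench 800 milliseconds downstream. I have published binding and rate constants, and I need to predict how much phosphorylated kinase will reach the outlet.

Ordinarily I would calculate fully loaded calmodulin at equilibrium, but with so little calcium and time, that could inflate phosphorylation about a hundredfold. Excluding partly loaded calmodulin from binding would offset only a factor of a few. I will therefore integrate rate equations for the fast N-lobe and slow C-lobe separately, conserve calcium, and let every loading state bind kinase before subunits pair and phosphorylate. Since the size of this gap is known only from models, I will run both versions to 800 milliseconds and compare them with an outlet sample.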